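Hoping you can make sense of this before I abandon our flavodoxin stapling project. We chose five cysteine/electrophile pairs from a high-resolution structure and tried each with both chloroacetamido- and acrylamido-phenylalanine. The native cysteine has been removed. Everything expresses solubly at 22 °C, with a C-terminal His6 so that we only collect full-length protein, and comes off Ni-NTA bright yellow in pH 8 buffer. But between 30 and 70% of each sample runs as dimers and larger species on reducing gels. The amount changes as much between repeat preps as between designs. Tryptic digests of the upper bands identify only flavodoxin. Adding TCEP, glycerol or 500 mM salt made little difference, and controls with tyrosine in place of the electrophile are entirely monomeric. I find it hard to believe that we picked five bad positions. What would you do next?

Keep the designs and try them untagged. With these electrophiles, His tagging and nickel purification can give oligomers even at good sites, perhaps through tag histidines reacting or crowding on the resin. Proteins may differ, so compare both routes on two designs.

1. Insert a TAA stop before the tag, since cleavage may come too late.
2. Flavodoxin is acidic, so use anion exchange. Work cold at pH 6.5 to 7, load lightly and dilute immediately on elution. Check fractions for truncated protein.
3. Encourage closure overnight at 5 to 10 µM, pH 8.5 and room temperature, then collect monomer on Superdex 75. This can salvage existing preps too.
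4. Confirm closure before concentrating. Chloroacetamide loses 36 Da, while acrylamide is mass neutral and needs a free thiol assay.

Meanwhile, blot cells lysed directly in SDS with 20 mM iodoacetamide beside lysate and eluate from a tagged prep, using anti-His to see when oligomers appear. If they arise in cells, also reduce induction.

If oligomers still dominate, or you need the tag, try the less reactive bromoethyl tyrosine.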